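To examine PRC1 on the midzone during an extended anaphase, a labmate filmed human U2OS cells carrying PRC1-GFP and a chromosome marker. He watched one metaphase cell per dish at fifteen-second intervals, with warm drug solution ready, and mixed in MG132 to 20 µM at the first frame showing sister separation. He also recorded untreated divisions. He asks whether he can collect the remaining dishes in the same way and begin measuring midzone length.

He can carry on as planned. Adding MG132 at separation fails when the drug acts so slowly that cyclin B disappears first. That happens in Drosophila S2 cells, where the delay appears to be about 30–60 minutes, and one must treat many metaphase cells in advance and pick those that separate at the right time. His cells are U2OS, in which 20 µM acts quickly enough when given at onset or 1–2 minutes earlier. Treating them half an hour ahead would tend to trap them in metaphase.

He should keep the pipette ready, since even 1–2 minutes after onset is too late. His frame interval is short enough for that.

The usual checks then apply. Chromatids should remain apart and condensed, with no nuclei reforming, well beyond the time at which his untreated cells exit. He should view each recording in full and measure the midzone only before any rearrangement, because each chromatid mass can build its own spindle. As Cdk1 remains active during the arrest, he should report the untreated measurements alongside.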